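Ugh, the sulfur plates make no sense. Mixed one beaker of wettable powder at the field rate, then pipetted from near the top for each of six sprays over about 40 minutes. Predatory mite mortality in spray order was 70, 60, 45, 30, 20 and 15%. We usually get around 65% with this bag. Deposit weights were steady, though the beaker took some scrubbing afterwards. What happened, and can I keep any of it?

The sulfur almost certainly settled. Wettable powder forms a suspension, so each draw from the top contained less, and the missing sulfur was what you scrubbed off the beaker. Deposit weights stayed steady because the wet deposit is nearly all water. Your first plate, at 70% against the usual 65%, suggests the bag and mites are fine.

Keep that first plate as a provisional observation if it was sprayed straight after mixing and the controls were acceptable, but repeat the run. The other five received unknown doses, so don't average them or correct for spray order. If you still have the plates, a sulfur assay could recover their doses, though respraying is usually cheaper.

Next time, cream the powder with a little water, make up to volume, and keep it on a magnetic stirrer throughout, without whipping in air. Draw from mid-depth with a wide-bore tip and spray immediately, since it also settles in the sprayer reservoir. Rinse that between sprays. Without a stirrer, weigh and mix a separate portion for each plate.

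Before using more mites, dry and weigh equal aliquots taken at 0, 20 and 40 minutes, using about 10 mL each and drying at 40 to 50°C. If they agree within about 10% and match the expected solids, you're ready to go again.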